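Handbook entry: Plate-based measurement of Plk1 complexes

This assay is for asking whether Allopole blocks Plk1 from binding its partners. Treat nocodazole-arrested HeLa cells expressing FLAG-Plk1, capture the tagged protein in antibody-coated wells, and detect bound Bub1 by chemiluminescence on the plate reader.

1. Compare Allopole with vehicle on drug-resistant Plk1 F559D, normalizing to captured bait. In co-immunoprecipitations from arrested HeLa, even this bait loses roughly a third to over half of its phosphorylated Bub1, BubR1 and Cdc25C, so dimmer wells needn't mean blockade. Labs' results differ, so check your plates.
2. If Bub1 falls there, try phosphorylated PBIP1, checking that it holds on F559D. Its loss from wild-type bait could still reflect reduced phosphorylation.
3. Establish direct blockade with purified polo-box domain, phosphopeptide and Allopole-A, the active form, because this excludes cellular effects.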